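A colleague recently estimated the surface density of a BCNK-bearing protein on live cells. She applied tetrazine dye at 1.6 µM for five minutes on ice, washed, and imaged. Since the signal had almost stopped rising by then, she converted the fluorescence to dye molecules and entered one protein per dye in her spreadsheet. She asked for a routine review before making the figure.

Tetrazine labeling on live cells levels off long before it is complete. A rapid phase of one to two minutes is followed by a far slower one, which solution rate constants do not predict. Her conditions could leave roughly four fifths of an exposed site unlabeled, making her density about fivefold low.

She should not chase the remainder. Prolonging or warming the incubation adds little, while concentrating the dye gives shrinking gains and may harm the cells.

She should repeat the experiment with a cytoplasmic eGFP fusion. Fluorescence correlation spectroscopy in solution, at her imaging settings, will supply the per-molecule brightness of eGFP and of dye dequenched for 30 minutes with 500-fold excess BCNK. For 15-40 cells, she should divide each channel's mean photon count within a common membrane mask by dwell time and brightness. The eGFP result divided by 0.8 is her protein count, and the dye result divided by that count is her efficiency.

Findings vary among groups, so she needs that measurement before applying any correction.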